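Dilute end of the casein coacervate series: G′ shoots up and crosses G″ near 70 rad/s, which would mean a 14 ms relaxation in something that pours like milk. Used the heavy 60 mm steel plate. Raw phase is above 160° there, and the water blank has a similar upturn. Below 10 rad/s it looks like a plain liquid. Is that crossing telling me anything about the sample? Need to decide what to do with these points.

No, that crossing is an inertia artefact, so don't report the 14 ms. A raw phase above 160° means nearly all the torque is accelerating the plate and spindle, and a small error in correcting for that appears as G′. The same upturn in water confirms it.

1. Exclude the affected points from fits, but keep them greyed out in the plot. Use 10 rad/s as a provisional cutoff, going higher only where raw phase is below about 150° and the signal is well above the blank. Don't subtract the blank.
2. Report the sample as a viscous liquid with no resolvable relaxation. Take viscosity from G″/ω where it is flat and torque is above the instrument minimum, and confirm it with a short steady-shear sweep.
3. Apply the same criteria across the series, since the other dilute samples may also have false crossings.

If you need higher frequencies, recalibrate inertia with a light aluminium or acrylic 60 mm plate and use a gap of about 0.3 to 0.5 mm to limit fluid inertia. Keep the large diameter, because you need the torque. That will buy only a modest extension, so a really fast relaxation would call for diffusing wave spectroscopy or other microrheology.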